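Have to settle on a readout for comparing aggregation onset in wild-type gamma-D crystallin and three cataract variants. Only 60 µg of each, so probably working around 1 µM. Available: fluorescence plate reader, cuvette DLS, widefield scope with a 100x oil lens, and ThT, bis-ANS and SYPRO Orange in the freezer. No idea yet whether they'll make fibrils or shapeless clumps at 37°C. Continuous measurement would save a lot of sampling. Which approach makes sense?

I'd use the plate reader, with bis-ANS as the main readout and ThT in parallel wells. Bis-ANS responds to exposed hydrophobic surface in both amorphous and fibrillar aggregates, while ThT helps flag amyloid. Your 60 µg is about 2.9 nmol, enough for roughly 55 wells of 50 µL at 1 µM.

1. Pilot wild type and your least stable variant first. Gamma-D is very stable, and at 1 µM, neutral pH and 37°C it may do nothing for days.
2. Use a sealed, black, low-binding 384-well plate with water in the outer wells. Run triplicates in filtered phosphate buffer at pH 7, with either 2 to 5 µM bis-ANS or about 1 µM ThT, plus dye blanks and a deliberately aggregated control. Raise the ThT only if your reader can't detect a fibril control at 1 µM protein, because the usual 10 to 20 µM can inhibit aggregation of some dilute proteins. Whether it affects gamma-D needs checking in your pilot.
3. Read every 5 to 10 minutes with identical shaking, using excitation and emission near 390 and 490 nm for bis-ANS, and 440 and 485 nm for ThT.
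4. Define onset as a sustained rise above each well's own baseline. Report starting fluorescence too, since a variant may bind dye before aggregating.
5. Confirm endpoints by spinning and running supernatants on a sensitive gel, because bis-ANS also reports unfolding. Include dye-free wells from the pilot onwards, as either dye can alter aggregation. Stain them to the same concentration at the end, and use less dye if they differ from wells grown with it. A few microlitres under the 100x lens will reveal large clumps or ThT-bright fibrils, though firm identification needs EM or AFM.

If everything stays flat, apply the same stress to all four proteins. Higher temperature or dilution out of guanidine is useful for nonamyloid aggregation, while pH 3 or below favours fibrils. The ranking will then apply to that stress.

DLS is the better check if you suspect dye artefacts, but monomer at 0.02 mg/mL scatters weakly, dust dominates, and you can only follow one sample at a time. Save SYPRO Orange for a thermal stability comparison if you can borrow a qPCR machine. Whichever you use, spin the stocks and recheck their concentrations first, because a few existing aggregates can masquerade as early onset.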